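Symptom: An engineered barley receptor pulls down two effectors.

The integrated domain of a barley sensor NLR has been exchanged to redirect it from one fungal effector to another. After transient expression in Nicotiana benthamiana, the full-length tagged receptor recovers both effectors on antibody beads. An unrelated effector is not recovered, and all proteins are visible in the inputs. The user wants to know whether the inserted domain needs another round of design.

Likely cause: The old effector may be attached, directly or through plant proteins, to a part of the receptor you never changed. Redesigning the insert would not cure that. The unrelated effector argues against general stickiness but cannot locate the contact.

Remedy: Steps 1 and 4 matter most.

1. Make a receptor with no integrated domain, joining the sequences on either side. In future projects, clone it together with the chimera.
2. Even out effector levels using pilot input blots. A very abundant effector may need its Agrobacterium lowered from an OD600 of 0.6 to 0.06. Dilution is no substitute for the deletion.
3. Repeat the co-IP with the parental, chimeric and deleted receptors against both effectors in one experiment.
4. In separate infiltrations, score cell death with the helper NLR. Include patches without effector and patches without helper. If the chimera kills tissue with no effector present, try a different helper allele.
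5. Test the purified insert against each effector by analytical gel filtration or calorimetry.
6. Check the new interaction against a stable control protein shown not to bind in vitro. An untested interface mutant may still bind, since large interfaces can tolerate several substitutions.

Decision: If the old effector comes down with the deletion, fails to bind the insert and causes no death with the chimera, its band is unproductive and calls for no redesign. The switch is supported if the new effector gains association, binds the insert and activates the chimera. If both effectors activate it, recognition really is broader.

Limits: Evidence for this behaviour is qualitative and confined to a couple of transiently expressed rice receptors, so let your deletion lane show whether it applies in barley. That lane will not identify the contact site or exclude a weak contribution from the insert.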